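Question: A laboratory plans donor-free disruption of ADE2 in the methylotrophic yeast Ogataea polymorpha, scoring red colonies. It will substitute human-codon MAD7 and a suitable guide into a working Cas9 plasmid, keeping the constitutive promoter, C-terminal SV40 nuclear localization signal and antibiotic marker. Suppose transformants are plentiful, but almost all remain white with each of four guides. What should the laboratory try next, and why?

Model answer: The design treats the elements surrounding a protein as interchangeable modules. Yet success with one protein shows only that those elements work in that combination. After a substitution, they become variables again. Changing guides leaves MAD7's signal and coding sequence untested, so the white colonies could be wrongly taken to mean that the nuclease cannot work in this species.

There is a specific precedent in another yeast, Komagataella phaffii. There, SV40 supports Cas9 but usually leaves MAD7 nearly ineffective. The host's Set7 signal generally improves human-codon MAD7 greatly, although the outcome varies severalfold with the exact coding sequence. The cause is unknown, so for Ogataea this is only a lead.

To test it, the laboratory should vary signal and gene together. It should build two or three human codon versions, including one validated with Set7 in K. phaffii, and give each either SV40 or the Set7 signal. With promoter and guide held constant, it should record transformant yield, score 40–70 random colonies per construct, and sequence several red ones. If the signal is limiting, replacing it should raise editing for the same coding sequence. The best pair should then be kept exactly, with no vendor reoptimization.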